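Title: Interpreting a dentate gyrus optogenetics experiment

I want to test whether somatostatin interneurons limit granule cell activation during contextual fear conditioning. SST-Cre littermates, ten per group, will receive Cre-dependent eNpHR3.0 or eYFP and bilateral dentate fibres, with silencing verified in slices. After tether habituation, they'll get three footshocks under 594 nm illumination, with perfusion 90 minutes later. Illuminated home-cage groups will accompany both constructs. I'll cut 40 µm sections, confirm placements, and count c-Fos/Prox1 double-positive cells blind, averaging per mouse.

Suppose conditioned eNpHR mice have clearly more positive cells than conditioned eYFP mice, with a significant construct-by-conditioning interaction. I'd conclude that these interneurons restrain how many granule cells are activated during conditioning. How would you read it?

Your readout needs room to rise, and in the dentate it has plenty. Only a few percent of granule cells, roughly, express c-Fos after exploring a context, so even a doubling is far from saturation and leaves nuclei countable in 40 µm sections. Ninety minutes suits the protein's peak, and Prox1 keeps hilar interneurons and mossy cells out of the count.

Silencing must also last long enough and reach far enough. Halorhodopsin currents decline during minutes of illumination, and useful light extends roughly half a millimetre to a millimetre, covering only part of the dentate. Both limits would tend to shrink the effect, so they would complicate a null result much more than the increase you describe. Rebound firing at light offset would briefly add inhibition, making it a weak rival explanation to several minutes of disinhibition.

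Light can warm tissue, but the eYFP mice receive the same exposure. A more serious possibility is that silencing activates granule cells regardless of experience. Your illuminated home-cage groups test this directly, and a larger construct difference after conditioning argues against a simple added baseline. Tether habituation and matched handling likewise make procedural stress an unlikely source of the interaction.

That leaves the scope of the claim. Counting c-Fos identifies cells that crossed an activity threshold, which is a reasonable meaning of activated here. The design doesn't separate shock from context exploration, or direct dendritic inhibition from effects through other neurons, but your conclusion depends on neither distinction. Nor are you claiming that the extra cells store the memory.

I would read the result as you do: somatostatin interneurons restrain how many granule cells are activated during conditioning, as measured by c-Fos. I'm fairly confident that the risk of an artefact producing this pattern is low, and I would go ahead as planned.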